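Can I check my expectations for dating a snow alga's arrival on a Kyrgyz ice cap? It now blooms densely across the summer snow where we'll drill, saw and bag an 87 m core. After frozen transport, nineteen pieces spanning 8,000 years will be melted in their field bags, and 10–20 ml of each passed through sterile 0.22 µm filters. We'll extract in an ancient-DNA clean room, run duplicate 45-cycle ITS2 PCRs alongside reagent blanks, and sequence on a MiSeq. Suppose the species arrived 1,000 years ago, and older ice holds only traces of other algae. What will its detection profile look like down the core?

An ice core's interior preserves what fell in each layer, but its exterior picks up whatever is on the drill, saw, gloves and bag. At your site, that includes a dense bloom of the very alga you want to date. Bloom snow can hold roughly thousands to hundreds of thousands of cells per millilitre, each with many ITS2 copies, so microlitres of carryover can supply amplifiable template.

Normally the outer ice is removed, and contamination has to find a crack to matter. Melting each piece in its field bag washes the entire surface into the sample. The filter then collects those cells, and 45 cycles can detect a few copies, especially when intact modern DNA competes with only traces of degraded old DNA. The clean room cannot remove what arrives in the bag. Reagent blanks can stay clean, and duplicate PCRs can agree because they share the contaminated extract.

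Expect the alga to appear down much or all of the core, including ice far older than 1,000 years, perhaps patchily. It may even dominate the reads in the oldest pieces, where little else competes. The true arrival boundary would be hidden, and the species could seem to have been present for 8,000 years.

Before melting, remove the outer centimetre or so with sterile tools and transfer the interior to clean containers. Coat the exterior with a tracer DNA beforehand, and trust only inner samples that are free of it.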